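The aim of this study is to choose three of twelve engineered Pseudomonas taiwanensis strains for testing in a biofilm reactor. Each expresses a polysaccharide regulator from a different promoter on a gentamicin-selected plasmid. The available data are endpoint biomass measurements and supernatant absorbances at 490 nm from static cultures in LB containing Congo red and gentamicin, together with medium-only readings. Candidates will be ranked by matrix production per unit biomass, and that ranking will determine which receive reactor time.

The ranking will use new measurements made without gentamicin. This antibiotic can precipitate Congo red, so the existing absorbances may combine binding with precipitation. The loss has not been quantified, but it could be large and may vary with the cells present. Medium-only readings therefore cannot rescue the ranking.

Overnights will remain under selection and will be pelleted and resuspended in antibiotic-free LB. All candidates and an empty-vector strain will start at OD600 0.05 with 40 µg/mL Congo red. No assay culture or control will receive gentamicin.

Following static incubation, pellicles will be disrupted and tubes centrifuged for five minutes at 14,000 × g. Percent bound will equal 100 × [1 − (S − B)/C], where S, B, and C are the 490 nm supernatant readings of the sample, its dye-free counterpart, and cell-free dye medium, each against plain LB. Values will be divided by biomass and ranked.

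Plasmid retention will be estimated as selective divided by nonselective endpoint colony counts. Substantial or unequal loss will trigger a shorter assay before any strain is chosen.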